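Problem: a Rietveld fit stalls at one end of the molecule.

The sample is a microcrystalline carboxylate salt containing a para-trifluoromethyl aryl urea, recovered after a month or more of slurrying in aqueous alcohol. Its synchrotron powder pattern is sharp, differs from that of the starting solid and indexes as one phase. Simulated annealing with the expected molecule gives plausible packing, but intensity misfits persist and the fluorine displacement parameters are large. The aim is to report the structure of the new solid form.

The usual remedy is to add a second rigid CF₃ orientation, but that assumes the molecule survived the slurry. Long exposure to wet solvent can change CF₃ into COOH in such salts. Extra parameters can then improve the fit while hiding ten surplus electrons. The reaction is thinly documented and its mechanism is unsettled, so establish the composition directly.

1. Retain the supernatant, washed powder and starting solid, and measure each by high-resolution negative electrospray mass spectrometry. A decrease of 23.998 Da signals conversion. Give the washed powder most weight, as the liquid may differ and powder maps can be ambiguous.

2. Where available, use fluorine NMR on the dissolved powder to check for disappearance of the resonance around −60 ppm.

3. Remove the terminal atoms from the rigid body, refine the remainder and compute a difference Fourier map. Carboxyl shows two lobes about 123° apart at a planar carbon, usually near the ring plane. CF₃ shows a ring, or three lobes about 106° apart and 1.33 Å from carbon. Both have an aryl–carbon bond near 1.49 Å.

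4. If carboxyl is indicated, rebuild with two oxygens, freeing them if the data permit. Acid C–O bonds are about 1.21 and 1.31 Å, and carboxylate bonds are both about 1.25 Å. Powder data may not resolve this, so also use O···O contacts of 2.5–2.7 Å to judge protonation. Reassess the cation count and formula, because the reaction generates acid.

5. Reserve the two-orientation CF₃ model for confirmed fluorine, and a mixed model for solid shown to contain both species.

6. Require a featureless map, credible displacement parameters, overall neutrality and agreement with the mass spectrum.

Report converted material as a different compound, since it is not a polymorph of the parent. To seek parent forms, use fresh solid, dry solvent and shorter times. Retest stored solutions of close analogues before using them.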